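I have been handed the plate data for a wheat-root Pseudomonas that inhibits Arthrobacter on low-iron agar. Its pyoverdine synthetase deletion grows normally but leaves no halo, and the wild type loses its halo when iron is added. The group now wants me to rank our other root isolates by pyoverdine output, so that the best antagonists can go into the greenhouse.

That ranking assumes pyoverdine does the inhibiting. These plates only show that its pathway is needed, since both the deletion and iron could also switch off a separate antimicrobial. I could end up selecting for the wrong molecule. First I will put HPLC-pure pyoverdine on the same Arthrobacter agar at doses spanning what the strain makes, beside iron-saturated and solvent controls. I will also look across low-iron media and inactive mutants for abundant pyoverdine without inhibition. I will rank by output only if realistic doses reproduce the halo and the activity purifies with pyoverdine.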